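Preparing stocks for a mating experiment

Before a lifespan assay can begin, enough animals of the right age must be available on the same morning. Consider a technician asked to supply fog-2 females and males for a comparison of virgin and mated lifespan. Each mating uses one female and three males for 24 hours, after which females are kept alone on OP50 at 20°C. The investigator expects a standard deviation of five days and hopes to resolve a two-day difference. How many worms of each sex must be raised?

The customary approach adds a small reserve based on hermaphrodite assays, in which fewer than a tenth are excluded. For these females, that would deliver only about half the deaths required.

Virgins can lose more than half their number to rupture, the extrusion of intestine through the vulva. Retained oocytes are a plausible but untested cause. Desiccation on the plate wall, often assumed to be the chief hazard, accounts for roughly 1%. Short exposure to males makes rupture rare, but provides enough sperm for embryos to keep forming as egg laying declines. Internal hatching then removes about half. Thus only 40–45% of either group should be expected to die of old age.

Work backward to the stock requirement as follows.

1. Find the deaths needed per group from 16 × (standard deviation / difference)², which gives 80% power at two-sided 5% significance. In this case, 100 are needed.
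2. Divide by retention. A value of 0.40 requires 250 females per group, and a conservative 0.33 requires about 300.
3. Enlarge the mated group for pairings that fail. Taking 30% failure as a placeholder from wild-type hermaphrodites, 250 becomes about 360. The technician should therefore raise about 610 females and 1,080 males.
4. Confirm the rates before expanding the stocks, since laboratories do not all find the same pattern. Agree on rupture criteria, log the date and reason for each removal, and continue a pilot until no animals remain, so that late ruptures are included. Diet, temperature and handling may matter, and matings that transfer few sperm may cause less hatching.

Keep the same log during the main assay and present exclusions by cause and treatment. The groups may end up equally large although they were selected in different ways. Their lifespans apply only to females that escaped rupture and hatching. Censoring does not necessarily correct this, so also present an analysis that scores both as deaths.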